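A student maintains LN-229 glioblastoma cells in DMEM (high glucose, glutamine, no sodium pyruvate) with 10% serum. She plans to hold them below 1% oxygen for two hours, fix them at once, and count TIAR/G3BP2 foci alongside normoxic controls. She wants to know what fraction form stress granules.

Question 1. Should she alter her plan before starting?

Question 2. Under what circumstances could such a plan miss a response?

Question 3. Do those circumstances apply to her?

Answer 1. She should run the experiment as planned, leaving the cells in their usual growth medium.

Answer 2. It could miss a response if the medium supplied sodium pyruvate, as Neurobasal, DMEM/F12 and many DMEM recipes do. Limited evidence indicates that pyruvate can block hypoxic granule formation, so cells in those media are moved to pyruvate-free medium about an hour beforehand.

Answer 3. They do not apply. Her DMEM already omits pyruvate, and 10% serum is acceptable, so she can interpret her counts against the normoxic controls in the ordinary way.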